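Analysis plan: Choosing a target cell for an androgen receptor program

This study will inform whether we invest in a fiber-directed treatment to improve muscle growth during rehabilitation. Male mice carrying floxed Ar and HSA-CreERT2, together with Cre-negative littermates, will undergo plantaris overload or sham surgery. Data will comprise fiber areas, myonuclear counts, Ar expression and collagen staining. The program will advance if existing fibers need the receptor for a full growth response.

The usual first choice would be to maintain tamoxifen until harvest and advance the program if knockouts grow less. That could send us after the wrong cell. HSA-CreERT2 can be considered fiber-specific only while satellite cells remain quiescent, because their differentiating progeny also appear to recombine, probably before fusion. A fusion defect could remove half or more of the growth and increase collagen without any fault in existing fibers.

Eligibility. The primary analysis will include only animals given five daily doses on days −18 to −14 and none from surgery, on day 0, through harvest. The two-week gap is precautionary and will be extended if receptor protein persists.

Deletion. Initial efficiency, e, will come from unoperated muscle. Expression after overload will not count as Cre failure, since progenitors, new myonuclei and infiltrating cells can all contribute.

Specificity. The underlying evidence is narrow and indirect, and other laboratories have had mixed outcomes. We will therefore test sorted myogenic cells, including differentiating cells, from days 3–7. Tamoxifen-dependent recombination will trigger a repeat with a longer gap.

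Restored expression. We will quantify Ar within fibers by in situ hybridization and report the estimated unrecombined myonuclear fraction, 1 − e × N0/N1. N0 and N1 denote nuclei per fiber after sham surgery and overload. Single-section BrdU counts will not substitute, because they miss many fibers that received progenitors.

Outcome. We will compare the overload-induced gain in fiber cross-sectional area between genotypes on day 14, since mass can rise without hypertrophy. New fibers will be identified on day 7, while embryonic myosin remains detectable.

Decision. Reduced growth with verified specificity will support investment. Preserved growth with substantial re-expression will be classed as inconclusive. It will prompt a separate, continuously dosed arm, interpreted as combined fiber and progenitor deletion, alongside a Pax7-CreERT2 comparison. A deficit confined to continuous dosing will not by itself justify targeting fibers.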